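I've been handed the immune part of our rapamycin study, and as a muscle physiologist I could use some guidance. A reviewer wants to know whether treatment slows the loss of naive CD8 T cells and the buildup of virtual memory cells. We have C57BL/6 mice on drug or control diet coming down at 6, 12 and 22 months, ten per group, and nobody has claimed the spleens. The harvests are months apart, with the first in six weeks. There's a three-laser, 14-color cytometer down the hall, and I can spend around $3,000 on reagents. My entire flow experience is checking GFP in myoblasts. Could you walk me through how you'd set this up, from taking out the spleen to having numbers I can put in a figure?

One staining panel will answer this within budget. Ask the cytometer's manager to help with two practice runs now.

- Buy CD3 FITC, CD8 PerCP-Cy5.5, CD44 APC, CD62L BV421, CD49d PE, CD122 PE-Cy7, Ly49C/F/I/H (clone 14B11) in a spare channel, near-infrared fixable viability dye, Fc block and compensation beads, after confirming the filters.
- Mash each spleen through a 70 µm strainer into cold PBS with 2% serum. Spin at 400 g for 5 minutes, lyse red cells in ACK buffer for 2 minutes, wash and count.
- Stain two million cells with viability dye in plain PBS for 15 minutes. Wash, block, add titrated antibodies for 30 minutes on ice in the dark, and wash twice.
- Collect 30,000 CD8 cells that day. Include unstained and single-color controls, plus controls omitting CD49d, CD122 or Ly49 to guide gating.
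- Gate live, single CD3+ CD8+ cells. Naive cells are CD44lo CD62Lhi, and virtual memory cells are CD44hi CD122hi CD49dlo Ly49−.
- Count the Ly49+ share of CD44hi CD122hi CD49dlo cells separately. It is rich in regulatory cells that peak around 12 months and can inflate the apparent buildup. This may not hold in every colony, so check by plotting virtual memory with and without them.

Plot each mouse's percentage of CD8 cells and number per spleen (fraction of live cells times spleen count). Use two-way ANOVA, where the age by diet interaction tests slowing.

Because harvests are months apart, run both diets together, match settings with calibration beads, and include a young reference mouse each time. Record tumors and enlarged spleens, and freeze spare cells as insurance.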